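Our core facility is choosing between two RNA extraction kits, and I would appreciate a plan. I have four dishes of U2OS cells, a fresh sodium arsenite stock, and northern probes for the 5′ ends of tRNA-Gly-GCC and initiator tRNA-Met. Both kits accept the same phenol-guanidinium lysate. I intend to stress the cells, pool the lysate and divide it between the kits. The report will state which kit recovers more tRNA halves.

Most people would reach for 500 µM arsenite for two hours, and here that is the right choice.

I would hesitate if you were claiming that oxidation caused the halves. Arsenite cleavage continues in the presence of N-acetylcysteine, so for that purpose I would use two hours of 100 µM menadione, which frees RNases from RNH1, inhibits RTCB ligase, and loses both effects with the antioxidant. Your report concerns recovery from a shared lysate, however, and both kits receive the same molecules whatever produced them.

1. Treat three dishes with arsenite as above and leave the fourth untreated, so that you can identify the induced band. Collect the spent medium as hazardous waste.

2. Rinse with cold PBS and lyse immediately. Pool the treated lysates and mix thoroughly, keeping the untreated one separate.

3. Extract and blot a small portion of each first. Experience with induction differs from lab to lab, so make sure that your pool contains detectable halves. A faint band is normal, since nearly all the tRNA stays intact.

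4. Divide the remaining pool into six equal aliquots and process three with each kit. Follow the instructions for retaining small RNAs, and elute in equal volumes.

5. Load the same fraction of every eluate on one denaturing polyacrylamide gel. This matters most, because loading equal RNA masses could conceal differences in recovery. Include a size ladder and a dilution series of one sample.

6. Transfer and hybridize with each probe in turn, confirming that stripping is complete between them. Quantify the halves within the linear range, using a shorter exposure for full-length tRNA.

7. Report the mean half signal and its spread for each kit, together with the ratio of halves to full-length tRNA as a check on size bias.

Choose the kit that consistently recovers more with both probes. If the difference falls within the scatter between extractions, decide on cost and handling time.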